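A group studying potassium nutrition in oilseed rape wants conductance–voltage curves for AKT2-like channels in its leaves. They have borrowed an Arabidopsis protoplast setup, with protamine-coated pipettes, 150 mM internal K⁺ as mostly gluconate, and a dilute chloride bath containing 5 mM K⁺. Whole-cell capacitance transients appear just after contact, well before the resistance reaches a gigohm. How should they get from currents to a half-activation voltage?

The recorded current is the sum of background and gated components:

I = G_b(V − E_b) + (G_max − G_b)P(V − E_rev).

Here G_b includes leak, G_max is the plateau conductance, P is fractional activation, and E_b and E_rev are the respective reversal potentials.

Separating these terms requires a living cell with a steady background, so the holding potential matters most. Holding near K⁺ equilibrium seems natural, but in Arabidopsis leaf protoplasts that open before sealing, it often makes inward current grow until the cell dies. **Command 0 mV before contact, and wait for the current to decline and stabilize**, usually within ten minutes. This is one laboratory's experience, with no established mechanism, so check drift and survival in pilot rape cells.

The rest follows from the equation.

1. Leak has little driving force near zero, so a small current cannot prove a good seal. Check input resistance and access with small steps.

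2. V is the true voltage, so correct for your junction potential. In such solutions, a zero command can mean about −23 mV.

3. P can be two-thirds or more at this hold, so ordinary leak subtraction removes signal. Find the background by closing the channels at positive voltages. Step for one second from +120 to −160 mV in 20 mV decrements, resting at 0 mV for 20–30 seconds between sweeps.

4. If P stays constant, dI/dV = G_b + (G_max − G_b)P. End each step with a 30 ms ramp from +70 to −70 mV, verify linearity, and take its slope as G.

5. Two-state gating makes P a Boltzmann function. Divide G by membrane area and fit each cell against corrected step voltage:

   G = G_b + (G_max − G_b)/(1 + exp[zF(V − V½)/RT]).

   V½ is the half-activation voltage, z is the gating charge, and RT/F is about 25 mV.

6. At E_rev, the gated term vanishes, so the ramps intersect there. Raise bath K⁺ and look for a positive shift to confirm K⁺ permeation.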